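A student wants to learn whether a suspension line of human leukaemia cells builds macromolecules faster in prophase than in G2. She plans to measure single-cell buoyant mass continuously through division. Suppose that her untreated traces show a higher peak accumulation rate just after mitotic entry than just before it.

**How does such a peak arise?** Buoyant mass registers uptake as well as synthesis. In ATCC L1210 cells, swelling contributes even though translation also rises.

**What should she add?** She should reweigh cells in 10 µM EIPA, verify blocked swelling and normal G2 growth, and assay prophase translation with and without the drug.

**What should she conclude?** A persisting peak favours biosynthesis. If peak and translation both decline, the cause stays unsettled. If the peak alone vanishes, she should call it EIPA-sensitive and probably swelling-related, and present translation separately.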